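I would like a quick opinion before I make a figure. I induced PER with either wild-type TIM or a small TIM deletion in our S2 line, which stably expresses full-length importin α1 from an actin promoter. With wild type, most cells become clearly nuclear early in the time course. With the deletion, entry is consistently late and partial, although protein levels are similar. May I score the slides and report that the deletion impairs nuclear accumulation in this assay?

Yes, go ahead. Late, partial entry can mislead when an S2 subline has too little importin α1, because even normal PER and TIM are then held back. Your line already supplies the full-length protein, and wild type enters promptly, so a shortage does not explain your result. Score at least 100 cells per condition blind, distinguish nuclear from uniform staining, and plot both time courses to show onset and plateau. If the counts bear out your impression, report that the deletion impairs nuclear accumulation in these cells.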